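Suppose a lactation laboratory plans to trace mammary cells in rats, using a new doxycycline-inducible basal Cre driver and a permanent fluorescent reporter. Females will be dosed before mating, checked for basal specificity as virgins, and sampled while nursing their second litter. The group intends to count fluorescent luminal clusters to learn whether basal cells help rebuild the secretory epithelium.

A fluorescent cluster arises when Cre recombines the reporter in a cell that then divides. The color records neither when this happened nor whether the drug triggered it.

**Would basal-only labeling in virgins establish where the clusters came from?**

No. In mice, K14-rtTA/TetO-Cre passes that check yet produces small luminal clones at lactation without doxycycline, presumably through K14 promoter leak during pregnancy. Whether this rat driver does anything similar has to be measured.

**What should the group measure?**

It should count luminal clusters per unit of epithelium in dosed rats and several never-dosed rats carrying every transgene, all on the same day of their second lactation. Each rat is one replicate. Labeled basal neighbors should be recorded too, as their absence favors recombination within the luminal lineage.

**What result would justify a claim of basal origin?**

Similar rates would argue for background. The claim needs a clear excess in dosed rats, exclusion of luminal labeling at dosing, and support from independent tracing. The group should therefore breed an undosed cohort through both pregnancies alongside the traced one.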